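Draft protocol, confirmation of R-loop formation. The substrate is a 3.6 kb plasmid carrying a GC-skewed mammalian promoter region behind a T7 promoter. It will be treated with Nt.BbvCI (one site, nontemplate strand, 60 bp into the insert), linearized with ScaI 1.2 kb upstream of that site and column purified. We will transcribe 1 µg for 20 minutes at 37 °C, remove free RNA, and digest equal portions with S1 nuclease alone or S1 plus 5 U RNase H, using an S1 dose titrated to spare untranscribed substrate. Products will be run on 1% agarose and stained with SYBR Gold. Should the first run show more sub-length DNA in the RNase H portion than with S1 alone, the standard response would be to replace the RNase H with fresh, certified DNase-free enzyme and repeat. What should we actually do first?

My first instinct is that RNase H should remove R-loops and so reduce S1 cleavage, which makes extra fragments look like DNase contamination. But that expectation assumes the RNA is removed before S1 acts, allowing two intact DNA strands to reanneal. Here the enzymes are together, so I need to follow each strand.

In an R-loop, S1 can digest the displaced nontemplate strand, while the template is protected by RNA. The molecule then has a gap bridged by a hybrid, and on native agarose it can still run near 3.6 kb. If RNase H now removes the RNA, the template has no partner left to pair with. S1 can cut it, and the molecule falls in two. More sub-length DNA with both enzymes is therefore something real R-loops could produce with perfectly clean reagents.

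Could the nick alone explain it? S1 can cut opposite a nick, but the dose spares untranscribed substrate, and both portions carry the same nick. Its more relevant effect is to favour R-loop initiation by making the nontemplate strand easier to displace. Could I just be seeing leftover RNA with SYBR Gold? Free RNA has been removed, and RNase H products should be too small to mimic kilobase fragments. Contamination remains possible, but nothing independently suggests it, and fresh enzyme would reproduce the pattern if the hybrid is responsible.

The map helps me separate these explanations. Cleavage at an R-loop beginning near the nick should leave one arm of about 1.2 kb and another of up to 2.4 kb, shortened or smeared according to how far the hybrid extends. A nonspecific DNase would tend to give a general smear and, more decisively, would not require transcription.

I think hybrid-dependent cleavage is considerably more likely, though the first gel alone would not prove it. I would keep the present RNase H and first run transcribed and mock-transcribed nicked substrate side by side, each with S1 alone and with both enzymes. Extra fragments of those sizes only after transcription would support R-loop formation, and I would replace the enzyme only if it also increased cleavage of the mock sample.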